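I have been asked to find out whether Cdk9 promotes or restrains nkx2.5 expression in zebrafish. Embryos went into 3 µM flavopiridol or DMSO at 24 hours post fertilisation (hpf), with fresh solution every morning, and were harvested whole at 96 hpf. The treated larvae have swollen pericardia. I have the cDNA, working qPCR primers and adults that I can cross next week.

Ordinarily I would label the treated larvae "low Cdk9 activity" and read any increase as relief of repression. The flaw is that fresh drug does not guarantee lasting inhibition. Phosphorylation of Cdk9's target, Ser2 of RNA polymerase II, can fall and then recover by 96 hpf while Cdk9 protein rises. A transcript such as gata4 can go from reduced to elevated, so my cDNA could give me the wrong sign. The swelling is no reassurance, because heart defects can outlast inhibition.

What I need most is an early sample, so I will set up those crosses.

1. I will collect treated and DMSO siblings at 26, 28, 48, 72 and 96 hpf, taking RNA and protein each time.
2. I will blot for phospho-Ser2, Cdk9 and a loading control. If an antibody works in fish, I will add total polymerase II, to distinguish less phosphorylation from less polymerase.
3. I will divide normalised phospho-Ser2 in treated fish by that in controls of the same age. A climb back towards one suggests adaptation. Extra Cdk9 would support that, but it is too inconsistent a sign to rely on.
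4. I will take the direction of regulation from the earliest RNA for which the ratio is clearly below one. A later reversal counts as possible rebound even if the ratio stays low, since transcripts can bounce back within a day in cancer cells given other CDK inhibitors.
5. I will check the direction genetically, because flavopiridol also hits other kinases. That includes measuring Cdk9 protein, as a large loss of mRNA can leave most of it in place.

The evidence for recovery is limited, and whole larvae may not reflect the heart, so my own series must establish the timing. Until then, I can report only a response to prolonged exposure, which may be compensatory and may have followed recovery of the kinase.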